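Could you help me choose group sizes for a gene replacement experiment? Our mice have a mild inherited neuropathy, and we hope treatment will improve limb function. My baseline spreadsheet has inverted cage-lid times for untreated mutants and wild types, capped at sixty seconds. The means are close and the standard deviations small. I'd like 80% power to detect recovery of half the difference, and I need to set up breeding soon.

Each of those times comes from a mouse finding some way to stay on. A wild type may clamber about while a mutant rests on hooked hind paws with its tail round a bar. Your small gap could therefore hide a large deficit, and powering on it could waste many animals.

Settle the endpoint first. Film existing mice on the lid, scoring movement, hooks and wraps. Next, run three trials of up to 60 seconds on a metal rod (3 mm diameter, about 90 cm between posts, roughly 60 cm over padding). Record latency, raising of the hind paws and travel, with reaching a post counted as success. The rod's advantage is known from just one line, so make sure your controls manage it with practice and the videos bear out any difference.

If it separates the genotypes, prespecify which trial you will compare. Mice per group are approximately 7.85 × (s₁² + s₂²)/d² at two-sided 5% significance, where d is half the rod gap and s₁ and s₂ are the expected treated and untreated standard deviations. If successes are common, size a censored analysis instead. Improvement could reflect coordination as well as strength.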